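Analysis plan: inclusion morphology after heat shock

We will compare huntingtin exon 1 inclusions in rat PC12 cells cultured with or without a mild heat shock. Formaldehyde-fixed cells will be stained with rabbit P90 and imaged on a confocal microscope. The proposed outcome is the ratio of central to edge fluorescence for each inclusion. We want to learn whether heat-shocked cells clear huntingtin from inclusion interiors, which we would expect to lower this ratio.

A hasty analysis could report clearance from centers that are still full of huntingtin. In fixed HEK293T cells overexpressing mutant exon 1, P90 leaves dark centers in inclusions that the mouse antibody PHP9 fills. We do not know that this extends to PC12 cells, but if it does, our ratio would reflect the antibody chosen.

Before interpreting any ratios, we will co-stain one sample from each condition with P90 (0.5 μg/ml) and PHP9 (3–4 μg/ml) overnight at 4 °C. Separate anti-rabbit and anti-mouse channels will be imaged through inclusion centers, with cells lacking the construct defining background.

Three rules will apply. If PHP9 fills P90 rings, we will report antibody-dependent staining, with cores that are neither empty nor closed to all antibodies, and will abandon the P90 ratio as a measure of clearance. If both fill the same inclusions, we will image with either. If both yield rings or PHP9 is faint, we will make no claim about clearance from the core and will next try another clone or epitope retrieval.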